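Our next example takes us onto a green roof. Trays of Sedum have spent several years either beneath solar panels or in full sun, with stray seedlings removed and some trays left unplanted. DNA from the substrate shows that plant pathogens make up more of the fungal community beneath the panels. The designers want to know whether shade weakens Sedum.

Before explaining anything, ask whose pathogens these are. One fungus parasitising moss could produce that whole rise. Removing seedlings doesn't remove moss, and finding none of the fungus in unplanted trays wouldn't settle it, because those are different habitats.

So find which taxa account for most of the increase, look up their hosts, and redo the comparison without them. Put both effect sizes side by side. If the rise belongs to another plant's parasite, you haven't shown harm to Sedum. If plausible Sedum pathogens are responsible, weakened defences become worth testing.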